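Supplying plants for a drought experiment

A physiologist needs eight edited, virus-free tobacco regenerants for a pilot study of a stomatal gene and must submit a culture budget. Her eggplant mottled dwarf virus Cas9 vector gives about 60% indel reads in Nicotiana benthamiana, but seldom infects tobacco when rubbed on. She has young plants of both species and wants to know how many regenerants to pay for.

Most people would graft a tobacco tip onto N. benthamiana, trusting phloem flow to deliver the vector, and budget 8 ÷ 0.60, or fourteen shoots. Both choices fall short.

Tobacco belongs at the bottom, where editing is roughly three times higher. Working in containment, heal an N. benthamiana scion on the tobacco for a week, inoculate the scion, and harvest young symptomatic leaves from tobacco side shoots about five weeks later. This preference rests on little evidence, so sequence those leaves and base the budget on them.

Next, halve their editing frequency, because infected cells appear to be at a disadvantage during regeneration. Tobacco leaves at 60% should give about 30% edited plants. Many of these will retain virus, leaving only around one regenerant in ten both edited and clean. Eight therefore require about 80 regenerants, and 110 provides a margin. Genotype every target copy and test each plant by RT-PCR. If the pilot can wait a generation, selfing infected edited plants is an alternative, provided the seedlings are checked for inheritance and virus loss.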